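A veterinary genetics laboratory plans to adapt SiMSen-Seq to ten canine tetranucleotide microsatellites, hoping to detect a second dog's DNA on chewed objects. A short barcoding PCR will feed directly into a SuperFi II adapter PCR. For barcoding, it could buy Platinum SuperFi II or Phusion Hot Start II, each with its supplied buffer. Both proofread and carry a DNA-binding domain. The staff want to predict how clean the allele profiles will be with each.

**1. Should the two products give the same background?**

The laboratory should not count on it. Reads one repeat short, called n−1 stutter, come from strand slippage, whereas fidelity describes misincorporation. At human tetranucleotide loci in this workflow, barcoding with the SuperFi II system gives about twice the stutter of the Phusion system, which averages roughly 5% in raw reads. For canine loci, a similar gap is a risk to check, and it could hide a second dog's alleles.

**2. What should happen after reads are collapsed by UMI?**

Stutter should fall, but a difference between products may well remain. In the human assay, consensus cuts it about threefold, bringing Phusion to 1–2%, and leaves the twofold gap on average. The gap probably persists because early errors take over UMI families, though carried-over enzyme or buffer may also act in the adapter PCR.

**3. How can the laboratory get figures for its own panel?**

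It should begin with the entire Phusion recipe, since the advantage is known for the package as a whole. A 10 µL reaction contains 1 ng DNA, 40–100 nM of each primer, 0.2 mM dNTPs, 0.5 M L-carnitine, 2.5 mM MgCl₂ and 0.1 U Phusion Hot Start II in its 1X buffer. After 3 min at 98 °C come four cycles of 10 s at 98 °C, 6 min at 59 °C and 30 s at 72 °C, then a final 30 s at 72 °C. Next, 8 µL goes into a 25 µL SuperFi II adapter PCR for 27 cycles.

Each candidate should receive 1 ng of DNA from the same genotyped dog and the same adapter mix. The staff then calculate n−1 reads relative to parent allele reads, before and after consensus. They also count the share of reads assigned to STRs, because some products deliver almost none. They should adopt the system with the lowest stutter at a usable yield and repeat that control for each new lot.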